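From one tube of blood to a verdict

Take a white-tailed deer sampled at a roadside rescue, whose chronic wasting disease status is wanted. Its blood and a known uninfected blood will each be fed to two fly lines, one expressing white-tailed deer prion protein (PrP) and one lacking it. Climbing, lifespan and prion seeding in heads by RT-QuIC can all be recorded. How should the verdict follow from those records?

A useful measurement must differ between infected and uninfected donors. In deer-PrP flies, both bloods leave heads RT-QuIC negative, so that result decides nothing. Infected blood does hasten climbing decline and death.

Ageing also slows flies, so subtract the decline seen with uninfected blood. Blood could be harmful in other ways, so repeat that subtraction in flies lacking PrP. Extra decline confined to PrP flies gives a presumptive positive, strengthened by shorter survival. This reasoning supplies no error rate, so keep the call despite negative heads and confirm it by donor tissue immunohistochemistry.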